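A microbiologist who sees Congo red vanish from a centrifuged culture's liquid will suppose that bacterial polysaccharide has bound it. But gentamicin in the medium can precipitate the dye, and that loss is credited to polysaccharide too.

An ecologist may similarly read abundant plant pathogen DNA in soil as a danger to grass, although much of it comes from a fungus that probably infects nearby moss. Both have assigned to one source a signal that several can produce.

**Exercise**

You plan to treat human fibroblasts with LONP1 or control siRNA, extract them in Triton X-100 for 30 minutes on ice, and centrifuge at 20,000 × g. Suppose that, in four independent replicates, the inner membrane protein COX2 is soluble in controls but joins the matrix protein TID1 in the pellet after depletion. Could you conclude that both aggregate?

**Solution**

There is more than one way into a pellet. Resistant aggregates are the intended source, like polysaccharide or grass pathogens. Membrane remnants or weak assemblies probably add to the band, as gentamicin adds to dye loss and the stray fungus to pathogen reads. You could thus overstate COX2 aggregation. Replicates would repeat the error, and control cells may lack the extra material.

So far, you could claim only reduced extractability. After LONP1 depletion, TID1 stays insoluble through sonication, whereas COX2 can be largely released. Repeat the experiment with each lysate divided, giving one portion eight 5-second sonication pulses on ice before the spin. Sonicating the pellet later in denaturant is no substitute. With TID1 still pelleted, a persisting COX2 excess supports aggregation. Release shows that the material is sonication-sensitive, without proving that it is properly folded.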